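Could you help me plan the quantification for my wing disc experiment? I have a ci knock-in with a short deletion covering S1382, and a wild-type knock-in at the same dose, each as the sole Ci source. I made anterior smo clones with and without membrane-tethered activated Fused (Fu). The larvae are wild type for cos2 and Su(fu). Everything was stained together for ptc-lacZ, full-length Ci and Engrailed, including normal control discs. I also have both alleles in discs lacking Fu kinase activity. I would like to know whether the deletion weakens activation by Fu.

Go ahead with the standard comparison, and read a smaller Fu-induced rise as weaker activation. Variants missing Fu sites need special interpretation when Cos2 has been removed, because Fu then tends to inhibit them or do nothing, even though it still stimulates wild-type Ci. Your clones contain Cos2, so that problem does not arise and you need no additional crosses.

1. Confirm the deletion endpoints against the reported Fu sites, including S218, S286/T294, S1230 and S1382, so that you can state what is lost and retained.
2. Measure ptc-lacZ in anterior clones well away from the anterior-posterior border. Average the clones within each disc and treat discs as replicates.
3. Divide each value by the mean border intensity of the normal control discs from the same staining. This puts both alleles on one scale.
4. For each allele, calculate the Fu effect as activity with Fu minus activity without it. Check that wild-type Ci rises, which confirms that the transgene works.
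5. Compare the two Fu effects with a two-sided test of the allele-by-Fu interaction. A deletion can relieve inhibition as well as remove activating sites, so either direction is possible.
6. Examine full-length Ci to see whether a lower reporter signal reflects less protein. Score anterior Engrailed too, since ptc-lacZ can saturate and Engrailed can repress ci transcription.
7. Compare each allele's border with and without Fu kinase activity. A variant that responds poorly in anterior clones can still respond well to normal signaling at the border.

If the deletion shows a smaller rise with comparable Ci protein, report that it weakens activation by Fu in these clones. Attribute the effect to the deleted region for now. Assigning it to S1382 itself would take a point mutant, because the deletion removes neighboring residues too.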